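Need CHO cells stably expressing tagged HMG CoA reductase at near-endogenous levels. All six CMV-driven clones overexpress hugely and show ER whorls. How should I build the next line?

I'd knock the tag into the endogenous Hmgcr locus, which preserves sterol-regulated transcription and avoids the overexpression that drives whorls.

1. Use Cas9 RNP and a single-stranded donor with 40 to 60 base arms to add a small tag to the cytosolic C terminus. Avoid dimerizing fluorescent proteins, which can cause whorls themselves.
2. Screen 50 to 100 clones by PCR and sequence the positives.
3. Compare levels with parental cells using an anti-reductase antibody, and check the ER by immunofluorescence.
4. Keep three clones that, after overnight sterol depletion, degrade reductase within five hours of adding 1 µg/mL 25-hydroxycholesterol plus 10 mM mevalonate.

If you need to compare mutants, use a single-copy, doxycycline-inducible construct instead and titrate from 1 to 100 ng/mL.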